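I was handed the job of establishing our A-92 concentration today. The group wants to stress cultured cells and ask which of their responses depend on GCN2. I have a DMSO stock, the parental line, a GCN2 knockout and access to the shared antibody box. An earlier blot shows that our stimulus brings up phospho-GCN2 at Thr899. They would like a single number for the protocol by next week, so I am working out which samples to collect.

Above all, I must judge inhibition by the substrate, eIF2α. A-92 can block its phosphorylation while GCN2 autophosphorylation barely changes. If I waited for Thr899 to fade, I might discard a working drug or overdose it. The margin may be narrow, since a few times the effective dose can raise phospho-eIF2α without any stimulus.

First, I will prepare vehicle and doubling concentrations from 1.25 to 20 µM, each with and without stress. Without the drug-only samples, I could not tell leftover GCN2 activity from stress caused by the compound.

Second, I will copy the stimulus and timing of our real experiment. For UV in U2OS cells, a starting point would be 20 mJ/cm² at 254 nm, then two hours of recovery with drug present.

Third, I will probe phospho-eIF2α (Ser51), total eIF2α and a loading control. Phospho-GCN2 is optional evidence that the stimulus worked.

Fourth, I will calculate R, phosphorylated divided by total eIF2α, for each lane. The fraction of the response left is (R stressed with drug − R unstressed with vehicle) / (R stressed with vehicle − R unstressed with vehicle).

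Fifth, I will pick the lowest concentration where that fraction approaches zero and the drug-only lane does not exceed baseline, regardless of Thr899. A rebound at higher doses probably means I have overshot.

Finally, I will compare with our knockout, which should show similar suppression and a similar phenotype. This matters because the evidence for the mismatch is limited and labs do not all agree. If our stress also activates PERK, PKR or HRI, the stressed knockout sets my target level. I will not add drug to remove every downstream effect, since some translation arrest and stress granule formation after UV survive GCN2 depletion. A different line, stimulus or inhibitor will need its own titration.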